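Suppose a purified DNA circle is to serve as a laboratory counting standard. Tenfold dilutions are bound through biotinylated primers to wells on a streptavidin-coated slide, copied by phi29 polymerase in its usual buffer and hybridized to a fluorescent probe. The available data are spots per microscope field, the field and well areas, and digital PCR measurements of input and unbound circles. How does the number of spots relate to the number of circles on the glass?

Equating spots with circles would wrongly assume that every product is seen exactly once. Let C be input minus unbound circles, d the fraction detected, and m the mean spots assigned to each detected product. Total spots are then S = C × d × m.

Usual buffer lets products spread over this glass. Their faintness lowers d, and their multiple peaks raise m. Lowering the threshold recovers dim products but admits extra peaks, so the products themselves must change.

Amplifying in 15% PEG 4000 makes them bright and round, bringing both factors near one. It may work by keeping DNA off the surface, but that is unproven. Compaction oligonucleotides yield far fewer spots.

Therefore, rerun the wells for two hours at 37 °C with 15% PEG 4000, 1× phi29 buffer, 0.25 mM dNTPs and 0.2 U/µl polymerase. Wash, stain and calculate S as mean field count × well area ÷ field area. Check that S/C approaches one and that spots have single peaks, since misses and splits can cancel. This accounts only for circles actually captured.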